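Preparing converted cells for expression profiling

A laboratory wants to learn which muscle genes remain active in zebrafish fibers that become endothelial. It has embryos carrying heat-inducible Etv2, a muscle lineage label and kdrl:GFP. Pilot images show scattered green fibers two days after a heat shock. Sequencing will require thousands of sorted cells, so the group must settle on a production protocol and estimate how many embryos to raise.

A hasty estimate would assume that extra shocks increase yield, and could leave the sorter with nothing to collect. Etv2 normally acts briefly, and repeated induction can abolish even its own target's reporter. Expect robust ectopic GFP after one shock and essentially none after four at 12-hour intervals. Establish the schedule before calculating embryo numbers.

1. Check the factor's natural expression. A peak followed by a decline argues for starting with one pulse.

2. Vary the age at that pulse. Fast muscle responds at about 22 to 30 hours postfertilization, and later induction can harm embryos without adding fibers.

3. Time factor clearance and reporter onset. After 30 minutes at 38.5°C, the protein fades at around eight hours, as GFP emerges. The transcript lasts longer, making twice-daily shocks nearly continuous exposure.

4. Compare one, two and four pulses, starting all at 24 hours and imaging at 72. Heat siblings lacking the inducible transgene identically. This step matters most, because the evidence on repetition is qualitative and limited to ubiquitous Etv2 at one spacing.

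5. Examine native vessels and look for cardiac edema. If signal disappears, follow individual cells, stain for apoptosis and reimage after longer recovery to separate death from delay.

6. Verify conversion by lineage label and perfusion. Only a small minority of green fibers join working vessels, and their survival and maturation require VEGF signaling. Fading does not establish a need for more Etv2.

Then run a pilot sort using the chosen schedule. The number of embryos needed equals the cells required divided by the viable, lineage-labeled green cells recovered per embryo. Describe these cells as reporter-positive, since many will be incompletely converted.

For a companion profile in cultured human cells, choose the schedule afresh. They can convert during several days of uninterrupted ETV2, so test that with and without withdrawal, scoring early and mature markers.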